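Dear Student,

A structural biologist whose protein leaves a sizing column at the four-subunit position will naturally assume four subunits, especially if a crystal structure agrees. There can be six. Compact shape or dissociation delays an assembly, and it takes a measurement independent of shape to find out.

A microbiologist can likewise see one gel band and report one plasmid, when an enzymatically opened circle is lying on a linear plasmid of similar size. Probes unique to each reveal the pair. Both people have trusted a position that more than one thing can occupy.

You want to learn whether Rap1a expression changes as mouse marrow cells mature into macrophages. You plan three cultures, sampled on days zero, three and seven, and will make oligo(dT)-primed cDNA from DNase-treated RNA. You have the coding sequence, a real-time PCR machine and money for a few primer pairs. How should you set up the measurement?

The customary proof of specificity, one band of the predicted size, is another such position, and would conceal any relatives sharing it. Your hidden plasmids are two transcribed Rap1a retrocopies, spliced messages that have re-entered the genome. Their abundance in your cells is unknown, but any contribution would inflate your estimate, and could mimic or mask a change.

These copies retain primer sites and exon junctions, so even true knockouts give full-sized products with clean no-RT controls. Measuring size better, as the structural biologist does, won't help, so borrow the microbiologist's sequence specificity. Search the assemblies with the whole spliced mRNA, align the copies including untranslated regions, and put your primers' 3' ends on differences. Test them on knockout cDNA if available, where a pair requiring the deleted exon should give nothing. Before quantifying, sequence several cloned products from early and late cultures to check that they are parental.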